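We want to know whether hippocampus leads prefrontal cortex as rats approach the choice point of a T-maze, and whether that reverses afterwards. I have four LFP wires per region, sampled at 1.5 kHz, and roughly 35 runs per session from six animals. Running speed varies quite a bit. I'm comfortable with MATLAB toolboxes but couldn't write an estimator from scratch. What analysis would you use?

I'd use spectral Granger causality in windows defined by maze position, using the MVGC toolbox. A before-and-after comparison answers your question and suits 35 runs.

Take one bipolar derivation per region, checking that it retains theta, to reduce shared reference signals and volume conduction. Downsample to 250 Hz and remove drift and line noise, but don't bandpass to theta. Extract about 0.75 seconds before and after choice-point entry, without time-warping, which distorts lags. Pool runs within each session and choose one order by AIC, typically 10 to 25, checking the residuals.

Average each direction over 6 to 12 Hz and take their difference. A reversal requires that difference to change sign, rather than merely shrink. Average sessions within rats and show all six, since the animal is your replicate.

Speed changes theta power and frequency, so repeat the comparison on speed-matched windows and treat pauses and head sweeps separately. Cleaner hippocampal theta can also create a false lead. Rerun on time-reversed data, where a true asymmetry should flip.

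If the models fit poorly, use FieldTrip's nonparametric Granger estimate. If you need the timing of the switch, slide 500 ms windows in 50 ms steps. Either way, plot coherence first, because direction means little where coupling is absent.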